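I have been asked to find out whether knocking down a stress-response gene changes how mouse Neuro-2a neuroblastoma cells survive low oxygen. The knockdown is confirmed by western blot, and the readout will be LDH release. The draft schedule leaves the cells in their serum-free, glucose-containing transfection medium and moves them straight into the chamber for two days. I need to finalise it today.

That schedule could leave me with almost no injury to compare. Without serum, neuroblastoma cells apparently make less protein and can live on glycolytic ATP. I will let them resume growth, then expose them in deoxygenated complete medium with 10% serum. If the knockdown protects, I will check whether it simply slows translation.

The evidence comes from one human line, and serum withdrawal worsens hypoxic death in some non-neuronal tumour cells. I will therefore first test Neuro-2a with and without serum, in hypoxia and air, at 24, 48 and 72 hours.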